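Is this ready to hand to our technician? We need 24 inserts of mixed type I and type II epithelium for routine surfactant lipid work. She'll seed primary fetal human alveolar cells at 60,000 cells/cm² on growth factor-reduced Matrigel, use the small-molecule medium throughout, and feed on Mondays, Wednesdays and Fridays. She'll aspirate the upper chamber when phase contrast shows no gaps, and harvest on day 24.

One instruction needs changing. It treats a full surface as a sign that the culture has all the cells it needs. Coverage says little about composition, and when one cell type arrives late and prefers the growth conditions, an early move to maturing conditions leaves it underrepresented.

Your technician will see no gaps at around day 3, when the layer is largely type I-like. HTII-280+ type II cells build up over it during the next week or two, possibly supported by the cells beneath. They accumulate less well in air. All 24 inserts could therefore look healthy while being short of the very cells you want for lipid work.

Write the instruction this way: "Keep medium in both chambers until day 14, even though the layer will close much earlier. On day 14, remove the apical medium and continue feeding from below." This builds the type II population first, and your day 24 harvest then allows ten days of air to mature junctions and surfactant production. Don't stretch the submerged phase to three weeks, as numbers are falling by then. Because these timings come from one laboratory, stain spare submerged inserts from each new lot on days 3, 7, 14 and 21, and set the lift for when the HTII-280+ percentage levels off.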